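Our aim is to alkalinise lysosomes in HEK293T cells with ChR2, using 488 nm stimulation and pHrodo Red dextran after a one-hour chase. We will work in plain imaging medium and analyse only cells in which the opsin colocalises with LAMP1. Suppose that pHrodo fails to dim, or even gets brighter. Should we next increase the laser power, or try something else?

Mistargeting is the usual suspect, but your LAMP1 criterion addresses it.

Turning up the stimulus assumes that more leak must mean less gradient. That can fail when an active pump shares the membrane, because the leak also removes charge that was holding the pump back.

Your V-ATPase is uninhibited, and probably responds in just this way. A brighter pHrodo signal means a lower pH, which is what ChR2 produces in these cells. Adding power would risk photodamage in pursuit of the wrong response.

Despite its proton permeability, ChR2 alkalinises only after the pump is stopped. To check this in your hands, repeat the recording with bafilomycin A1, where a switch to light-evoked dimming would implicate V-ATPase. For the actual experiment, change to the chloride pump NpHR3.0, targeted to lysosomes and tagged with mCherry. Stimulate at 594 nm and replace pHrodo with lysosomal pHluorin, imaged with dim 488 nm light. This reporter runs the other way, so success will appear as brightening over one to three minutes.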